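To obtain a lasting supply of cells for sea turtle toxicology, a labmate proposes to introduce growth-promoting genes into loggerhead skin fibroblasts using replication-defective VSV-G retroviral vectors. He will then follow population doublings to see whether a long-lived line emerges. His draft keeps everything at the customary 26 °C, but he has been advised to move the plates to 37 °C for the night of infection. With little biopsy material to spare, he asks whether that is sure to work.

Yes, warming improves delivery in these cells, and enough of them survive to found long-lived lines when the vectors carry growth-promoting genes. His all-26 °C draft would transduce few cells and waste scarce material. At 37 °C he can expect delivery to roughly a third. Whether his particular culture goes on to become a lasting line is what the doubling records will establish.

He need not spend any cells comparing infection temperatures. The revised protocol should specify adding the vectors at biosafety level 2, incubating for 12–20 hours at 37 °C, exchanging the medium, and resuming culture at 26 °C. The advice covers that interval only and gives no grounds for leaving the cells warm.

I would also add two small sets of wells without vector, one sharing the warm night and one remaining cool. The introduced genes could hide growth arrest caused by heat, so these wells are his measure of recovery. With those controls in place, he should take the advice and proceed.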